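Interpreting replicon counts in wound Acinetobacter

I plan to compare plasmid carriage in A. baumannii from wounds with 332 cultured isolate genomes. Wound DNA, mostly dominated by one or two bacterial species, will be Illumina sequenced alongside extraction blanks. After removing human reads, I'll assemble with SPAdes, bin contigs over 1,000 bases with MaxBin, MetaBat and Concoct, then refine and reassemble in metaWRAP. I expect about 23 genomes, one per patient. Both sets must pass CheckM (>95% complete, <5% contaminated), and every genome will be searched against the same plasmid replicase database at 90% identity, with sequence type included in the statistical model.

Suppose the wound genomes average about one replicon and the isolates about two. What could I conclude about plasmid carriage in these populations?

I first want to know whether a plasmid has the same chance of reaching the final genome in both sets. An isolate assembly normally retains plasmid contigs along with the chromosome. A wound genome contains only what the binners assign to it, using mainly coverage and sequence composition. Plasmids often differ from their host chromosome in both, and small multicopy Acinetobacter plasmids can have several times its coverage. I would expect many to assemble but remain unbinned.

Would the safeguards rescue them? Having only one or two species helps assembly, but leaves the coverage mismatch intact. MetaWRAP reassembly uses reads mapping to the existing bin, so it will rarely recover a wholly omitted plasmid. CheckM scores chromosomal markers, so a genome can be 99% complete with every plasmid missing. Using the same database and adjusting for sequence type cannot restore those contigs.

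To explain the whole gap, binning would need to lose about half the replicons. That is entirely plausible for this method, and the loss would run in exactly the observed direction.

I could therefore conclude only that fewer replicons were recovered in the wound bins, with true carriage possibly identical. I would search the complete wound assemblies, including unbinned contigs, and map reads to the replicase database, checking host assignment carefully where other species are present. I would also mix isolate reads into comparable backgrounds and run the same pipeline to measure the loss. Sequencing isolates cultured from these wounds would give the most direct comparison.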